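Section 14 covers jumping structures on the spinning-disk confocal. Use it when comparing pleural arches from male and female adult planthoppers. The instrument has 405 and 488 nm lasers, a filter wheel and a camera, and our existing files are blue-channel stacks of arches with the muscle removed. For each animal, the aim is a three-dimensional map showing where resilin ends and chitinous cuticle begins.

1. Stain the resilin overnight with Acridine Orange (0.01 mg/ml in PBS, 1% Triton X-100). Both materials fluoresce blue at 405 nm, so autofluorescence cannot adequately locate their boundary, even with a spinning disk.
2. Record the dye at 488 nm excitation and 520–580 nm emission. Set the background cutoff from an unstained arch, because cuticle glows more weakly here too.
3. Record autofluorescence at 405 nm excitation and 410–465 nm emission to capture the cuticle.
4. Outline dye-positive resilin first, since blue alone is ambiguous. Label the leftover blue material as cuticle.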